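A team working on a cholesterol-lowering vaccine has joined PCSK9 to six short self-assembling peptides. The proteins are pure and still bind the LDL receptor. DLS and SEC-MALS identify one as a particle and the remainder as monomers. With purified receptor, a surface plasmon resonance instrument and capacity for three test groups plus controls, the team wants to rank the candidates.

The customary filter advances only visible particles, but it can discard a strongly immunogenic fusion that looks monomeric in dilute buffer. At least two apparent monomers should enter these three groups.

Binding kinetics may help choose them. A singly bound molecule leaves an immobilized receptor at a constant rate, so dR/dt = −koff × R, where R is the response. Integrating from the start of dissociation gives ln(R/R0) = −koff × t. If fusions associate even transiently, one subunit can hold on while another rebinds, making this plot shallower.

Accordingly, immobilize the receptor, inject each fusion and unfused PCSK9 at 200 nM for two minutes, and monitor release for fifteen minutes. Scarce oligomers would shift the slope only slightly, so collect about six replicates and compare differences with their scatter. Favor slower release and diverse peptides, without rejecting anything for an ordinary slope.

Little evidence yet links this shift to immunity. Test the link by immunizing against an unfused control with matching boundaries, dose and adjuvant, and measuring receptor blocking, PCSK9 titers and scaffold titers.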